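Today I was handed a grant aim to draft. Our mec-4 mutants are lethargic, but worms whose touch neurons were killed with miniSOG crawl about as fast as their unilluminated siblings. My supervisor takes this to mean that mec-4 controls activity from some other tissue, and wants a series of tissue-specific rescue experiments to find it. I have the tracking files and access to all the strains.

Compare the unilluminated carriers with matched worms lacking the transgene before building this aim. I need that baseline because miniSOG alone can impair crawling, so both sibling groups might be as lethargic as the mutant. Reports conflict, which means checking our own line.

I will track carriers, noncarriers, and mutants in the same sessions, using hermaphrodites left quietly on food. If dark carriers are slow, the ablation gives me no reason to look elsewhere, and I will propose testing a cleaner line. If only the mutant is slow, the search becomes worth considering.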